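An identifier that seems exclusive in one survey may be shared by populations the survey never included. Listeria bacteria, for instance, are assigned to surface-antigen types by a pattern of PCR bands. Some strains have gained or lost marker genes while keeping their antigens, and so give another type's pattern. That type is then overcounted.

Immunologists similarly count T cells that recognise a peptide by their production of interferon-gamma. After a day's stimulation, that signal has prompted bystander cells to make it too, inflating the count. The mechanisms differ, but in each case one group receives credit for several.

Worked case

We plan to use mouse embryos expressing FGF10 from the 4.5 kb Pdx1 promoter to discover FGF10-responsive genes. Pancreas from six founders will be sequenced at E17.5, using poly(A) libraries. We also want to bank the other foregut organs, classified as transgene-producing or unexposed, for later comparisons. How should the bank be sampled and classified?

Classifying organs by the promoter's name would let a single identifier decide membership. Expression maps readily miss faint, early activity, so an unlisted population can meet the same criterion as the listed ones. Lung corresponds here to the mistyped strains and the bystanders. Banked as unexposed, it could put FGF10 responses into the baseline and hide the genes being sought.

What happens in lung cannot be deduced from those analogies. Its weak PDX1 normally disappears by E14.5, but can persist with this construct, probably because FGF10 preserves the expressing progenitors. On limited evidence, about half of founders develop lung malformation, sometimes confined to one lobe.

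Therefore treat lung as an expected source. Bank every lobe separately from every founder, and establish production by transgene-specific RT-PCR and by in situ hybridization at several levels, since producing clusters can be small. Even a normal-looking transgenic lobe may have been exposed earlier, so take all unexposed reference tissue from nontransgenic littermates.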